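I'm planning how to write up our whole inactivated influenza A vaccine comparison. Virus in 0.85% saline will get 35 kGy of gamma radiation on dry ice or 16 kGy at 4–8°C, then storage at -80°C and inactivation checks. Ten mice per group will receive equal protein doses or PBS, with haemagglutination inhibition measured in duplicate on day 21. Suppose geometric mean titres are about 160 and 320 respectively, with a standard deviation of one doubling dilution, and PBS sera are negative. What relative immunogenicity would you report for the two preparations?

Let's put the titres on a log2 scale, where 320 and 160 are one step apart. With ten mice per group and a standard deviation of one, the standard error of that difference is 0.45. On 18 degrees of freedom, the 95% interval is 0.06 to 1.94 steps. The duplicates refine each mouse's titre without adding to our sample size.

Now we ask whether radiation damage spoils the comparison. Radicals diffuse in liquid and could damage particles or neuraminidase, while the frozen sample is better protected but receives more than twice the dose. We cannot assume those effects cancel, but we don't need them to, because they are part of what each process produces. Haemagglutination inhibition mainly measures antibody to haemagglutinin, so loss of neuraminidase activity has little direct bearing on it. Dosing by protein also avoids giving extra material to compensate for lost activity. Provided we split one stock and test all sera against the same antigen, the comparison is fair.

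We might also wonder about carbon dioxide from the dry ice entering the vials and acidifying unbuffered saline on thawing, since low pH irreversibly alters haemagglutinin. To explain the result, it would have to halve the response in that arm. This needs gas to get in and remain until thawing, and well-sealed vials followed by some days at -80°C make that unlikely. A pH reading on a thawed aliquot would settle it.

With inactivation confirmed, we would report that the 16 kGy chilled preparation gave 2.0 times the geometric mean titre of the 35 kGy frozen preparation at equal protein dose (95% confidence interval about 1.04 to 3.8, p about 0.04). That suggests a modest, imprecisely estimated advantage in day 21 antibody response. We would attribute it to the whole process, since dose and temperature changed together.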